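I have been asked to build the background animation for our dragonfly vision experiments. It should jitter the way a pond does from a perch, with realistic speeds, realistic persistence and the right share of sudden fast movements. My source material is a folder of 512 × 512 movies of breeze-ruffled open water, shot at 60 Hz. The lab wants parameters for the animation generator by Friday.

Whatever errors I make in measuring the pond will be played to the dragonflies. A default Kanade-Lucas-Tomasi tracker can leap across water, probably by confusing similar ripples. Those leaps would raise variance and kurtosis and weaken temporal correlation, giving me an overly twitchy animation.

So I need a patch big enough to hold many ripples, and no coarse pyramid levels reaching for distant matches:

`vision.PointTracker('NumPyramidLevels',1,'BlockSize',[129 129],'MaxBidirectionalError',8)`

The 8-pixel tolerance matters too, because a quarter-pixel limit could leave me with few tracks.

I'll detect minimum-eigenvalue features on many frames, follow them 32 frames each way, and difference successive positions. Before fitting the generator, I'll remove the mean velocity of all tracks together. Removing each track's own mean would build in artificial reversals at long lags.

The settings are only an informally tuned starting point, so I'll watch overlays and check spikes and survival at widths of 31, 65 and 129. My handover should also say that using only surviving tracks tends to understate variance and kurtosis.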